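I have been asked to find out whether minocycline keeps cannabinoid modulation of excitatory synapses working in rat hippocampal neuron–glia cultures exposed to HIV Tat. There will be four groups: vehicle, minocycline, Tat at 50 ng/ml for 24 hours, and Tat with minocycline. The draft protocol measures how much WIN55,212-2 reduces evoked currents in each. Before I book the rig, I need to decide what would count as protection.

I can't show protection with a readout that misses the injury. In this kind of culture, at least one Tat variant leaves WIN's potency and maximum as they were, even though THC loses most of its effect and 2-AG's potency drops about fourfold. All four groups could look alike with WIN whether minocycline works or not.

So I need 2-AG curves, collected at 0.5 Hz and running from well below 0.4 µM to well above 1.6 µM, the approximate control and Tat EC50 values. One big dose would be tempting, but it would still inhibit strongly in impaired cultures. I also need THC at 0.1–1 µM, with stimulation at 0.1 Hz.

Because the published picture is mixed from lab to lab, my first job is to see whether our Tat produces the deficit at all. I'll compare Tat with vehicle in sister cultures before adding the other two groups. If it does, minocycline alone will tell me whether the drug changes these responses by itself. I will call minocycline protective only if it moves the 2-AG curve and THC response in Tat-treated cultures back toward control.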